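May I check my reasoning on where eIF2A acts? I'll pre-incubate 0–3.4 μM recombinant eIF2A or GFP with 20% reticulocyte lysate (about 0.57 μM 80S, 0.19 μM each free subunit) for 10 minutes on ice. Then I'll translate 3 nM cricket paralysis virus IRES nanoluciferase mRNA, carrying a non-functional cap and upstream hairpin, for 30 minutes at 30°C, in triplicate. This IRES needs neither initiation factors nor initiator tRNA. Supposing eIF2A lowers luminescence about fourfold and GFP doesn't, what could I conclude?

The cricket paralysis virus intergenic IRES folds into a structure that binds the ribosome directly and mimics a tRNA paired with its codon. Elongation factors then move it along and deliver the first aminoacyl-tRNA, so it bypasses cap recognition, scanning and initiator tRNA delivery. Your non-functional cap and hairpin suppress conventional initiation, so essentially all the light should come from the IRES.

If eIF2A acted only by tying up an initiation factor or initiator tRNA, this reporter should be spared. A fourfold fall, with GFP doing nothing, points to something the IRES still needs.

I do wonder about the route of recruitment, since this IRES can either bind a free 40S and then recruit a 60S, or bind a vacant 80S directly, and you have three times as much 80S as free 40S. Would it matter if it favoured the 80S? To change the interpretation, that route would have to bring back a need for initiation factors or initiator tRNA, and it doesn't. Both routes also use the same binding surface on the small subunit. And your top dose is about 18 times the free 40S and about 4.5 times the total of 0.76 μM, counting those in 80S ribosomes, so there is enough eIF2A to act on either pool. The inference holds whichever route dominates.

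So you could conclude that excess eIF2A inhibits translation even when initiation factors and initiator tRNA are not required, and that interference with those cannot be its sole mode of action. It most likely acts on the core machinery, with the ribosome the leading candidate. Sequestering 40S subunits would fit well, though this reporter alone doesn't distinguish that from an effect on the 60S, the 80S or elongation.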